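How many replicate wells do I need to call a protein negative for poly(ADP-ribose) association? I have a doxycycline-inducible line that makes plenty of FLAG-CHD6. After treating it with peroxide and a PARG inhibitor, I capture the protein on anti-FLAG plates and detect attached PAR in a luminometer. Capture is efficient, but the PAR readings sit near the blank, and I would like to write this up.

Your wells can only detect PAR that the cells made, and excess CHD6 strongly suppresses its production. Neither replicates nor PARG inhibition will restore it. First compare total PAR in induced cells and tag-only controls, with and without peroxide, keeping PARG inhibited. If the response has collapsed, provide the polymer yourself. Incubate extract containing PARP and PARG inhibitors with biotin-PAR on streptavidin beads, wash, and blot the eluate for FLAG. Biotin-only beads and the tag control should stay blank. Trust a negative only if a known binder, such as CHD4, is captured.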